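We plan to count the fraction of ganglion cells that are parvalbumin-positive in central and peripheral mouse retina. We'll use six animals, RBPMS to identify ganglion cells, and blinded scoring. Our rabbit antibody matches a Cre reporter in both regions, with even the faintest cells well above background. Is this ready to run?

You are applying one antibody across a mixture of cell types, which raises the question of whether it detects them all equally. It may not: large ganglion cells can look dim with one specific parvalbumin antibody and bright with another, for reasons unknown. That is why ranking types by expression takes an independent antibody.

To spoil a count, however, uneven labelling would have to push positive cells below detection. Your faintest cells clear background in both regions, and the reporter match supports their identity. A dim cell and a bright cell each add one to the tally.

Go ahead with the one antibody. Set the threshold from your negative controls, score blind, and compare positive fractions with the mouse as the replicate.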